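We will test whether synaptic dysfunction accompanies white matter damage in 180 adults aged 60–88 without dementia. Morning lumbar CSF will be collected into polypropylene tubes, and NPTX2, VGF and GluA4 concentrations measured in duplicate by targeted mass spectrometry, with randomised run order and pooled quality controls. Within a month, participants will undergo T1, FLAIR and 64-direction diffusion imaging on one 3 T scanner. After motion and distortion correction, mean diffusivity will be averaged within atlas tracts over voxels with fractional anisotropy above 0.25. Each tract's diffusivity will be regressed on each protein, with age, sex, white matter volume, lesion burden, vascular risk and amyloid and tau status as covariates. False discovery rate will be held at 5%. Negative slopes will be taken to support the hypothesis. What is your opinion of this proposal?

A negative slope would mean that people with lower synaptic protein concentrations have higher diffusivity, so the task is to identify other routes to that pattern. Adsorption, time of sampling and assay drift are reasonably controlled by polypropylene, morning collection and randomised runs with pooled controls. One scanner and a short interval limit imaging variation, while the covariates address obvious confounding by age, vascular disease and Alzheimer pathology.

Reading a concentration as a measure of tissue output, however, assumes a comparable volume and turnover of the surrounding fluid. Blood is regulated fairly tightly in this respect, but CSF in people aged 60 to 88 is not. Its volume, production and clearance differ considerably, and many brain-derived proteins rise and fall together as a result. Someone with enlarged ventricles may therefore have low NPTX2, VGF and GluA4 without a corresponding synaptic deficit. Agreement among the three would offer little reassurance, because all share the same fluid.

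Ventricular enlargement can also raise measured diffusivity, through mixing of CSF and tissue within voxels and through increased periventricular water. Together, these effects could produce exactly the predicted negative slopes. White matter volume and lesion burden capture CSF volume and turnover only indirectly, and false discovery control cannot remove a systematic bias.

The anisotropy threshold excludes voxels dominated by fluid, but partly contaminated voxels in strongly aligned tracts can still pass. It also discards some badly damaged tissue, although that would mainly weaken a true association and is less threatening to a positive conclusion.

As written, the proposal carries a substantial risk of mistaking CSF physiology for synaptic dysfunction. That concern is fairly secure, although its size is uncertain, and it justifies two changes. First, add non-synaptic, brain-derived reference proteins to the assay and adjust for their shared level. Second, include ventricular volume relative to intracranial volume, available from the T1 images, as a covariate. Negative slopes should count as support only if they persist after both adjustments.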